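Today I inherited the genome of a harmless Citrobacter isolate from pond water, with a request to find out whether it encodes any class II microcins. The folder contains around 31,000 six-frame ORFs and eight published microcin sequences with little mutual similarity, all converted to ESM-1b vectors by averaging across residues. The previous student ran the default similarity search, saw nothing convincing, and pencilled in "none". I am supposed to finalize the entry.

I cannot sign off yet. That default is probably cosine, which can lose a genuine microcin among this many ORFs whichever query is used, so eight empty lists are weak evidence. I will make sure nobody normalized the vectors, then rerun with Manhattan distance, d = Σ|query − ORF| over all coordinates, reading from the lowest d upward. Unscaled Euclidean would also do. Because the benefit has not held for everyone, I will write "not detected" only if my pipeline also lets known microcins retrieve each other, self-hits removed, within five places against the full genome.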